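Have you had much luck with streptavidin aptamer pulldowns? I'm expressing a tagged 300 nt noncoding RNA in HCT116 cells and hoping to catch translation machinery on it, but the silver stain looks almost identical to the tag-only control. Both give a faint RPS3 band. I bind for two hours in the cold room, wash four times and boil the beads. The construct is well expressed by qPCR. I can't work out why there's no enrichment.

My best bet is that boiling releases enough bead-bound background to hide any enrichment, and RPS3 is a common contaminant. Block lysate biotin with avidin, preclear, and elute with 5 to 10 mM biotin for 30 minutes, or with RNase A if you only need proteins.

Poor capture comes next, since good expression doesn't mean the aptamer folds. Check this first by RT-qPCR of input, flowthrough and beads for both constructs. If recovery is only a percent or so, try 4×S1m, a spacer or the other end.

If capture is good, ribosomes may be washing off. Keep 5 to 10 mM magnesium and 100 to 150 mM salt, omit EDTA, and measure 18S and 28S by qPCR, which is more sensitive than silver staining. Failing that, crosslink and capture with biotinylated antisense oligos. Labile ribosome contacts may need as much as 2% formaldehyde for 10 minutes at room temperature, then a glycine quench and sonication. Your RNA may differ, so titrate for comigration with ribosomes on a gradient, stopping before lysis suffers.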